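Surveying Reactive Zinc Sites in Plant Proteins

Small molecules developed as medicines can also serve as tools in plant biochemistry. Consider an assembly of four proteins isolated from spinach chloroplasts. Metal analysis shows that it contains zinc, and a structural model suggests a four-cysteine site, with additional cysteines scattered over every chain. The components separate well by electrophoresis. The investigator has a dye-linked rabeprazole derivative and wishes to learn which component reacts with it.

The order of addition matters most. Rabeprazole derivatives attach through a disulfide, which any accessible thiol may attack. If one labels first and alkylates later, the original site can fade while a neighbouring chain acquires the dye. The alkylating agent N-ethylmaleimide (NEM) is therefore included from the outset. Zinc shields its ligands from much of this alkylation, yet they still react with the probe, apparently because it is activated at the metal.

Prepare the assembly at 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, omitting reductants and chelators. Combine one volume with one volume of fresh 40 mM NEM for 10 minutes at room temperature. Add one volume of 3 µM probe directly, wait 2.5 minutes, and proceed to non-reducing electrophoresis.

These conditions sacrifice some zinc sites, so brightness does not measure occupancy. They are unsuitable for free-cysteine targets or readily alkylated sites. Because the benefit has not been established broadly, test each new assembly at 0, 1, 10 and 50 mM NEM, and adopt the lowest level giving a crisp, selective band.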